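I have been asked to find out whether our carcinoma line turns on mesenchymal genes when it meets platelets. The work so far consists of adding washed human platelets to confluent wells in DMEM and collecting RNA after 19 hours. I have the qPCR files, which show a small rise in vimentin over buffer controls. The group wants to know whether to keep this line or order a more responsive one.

I can't judge the line yet. DMEM's roughly 1.8 mM calcium can blunt induction, probably by letting platelets activate before reaching the cells. I'll add EGTA immediately before the platelets at 0, 1, 1.5, 2, 2.5 and 3.5 mM. About 2 mM, matching the calcium, may help, while more than 3 mM can nearly erase the response. The evidence is thin, so each dose gets buffer, platelet and TGF-β (20 ng/mL) wells. I'll keep whichever maximizes platelet-induced vimentin without changing baseline expression, the TGF-β response or attachment, and then decide about the line.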